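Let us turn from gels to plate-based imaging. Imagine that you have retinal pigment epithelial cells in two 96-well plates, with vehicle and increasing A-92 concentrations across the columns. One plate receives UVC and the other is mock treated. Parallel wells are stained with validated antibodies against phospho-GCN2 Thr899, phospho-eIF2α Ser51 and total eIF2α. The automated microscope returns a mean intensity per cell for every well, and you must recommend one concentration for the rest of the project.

You may be tempted to fit the Thr899 curve. However, A-92 can leave that signal high after eIF2α phosphorylation is blocked, whichever instrument reads it. That curve would suggest failure or push you toward doses that stress cells. Instead, subtract background and plot Ser51 over total eIF2α for both plates. Recommend the first concentration that removes the UV-induced increase while leaving mock-treated wells no higher than their vehicle control. Laboratories have not all found this separation, so test your choice against irradiated wells depleted of GCN2.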